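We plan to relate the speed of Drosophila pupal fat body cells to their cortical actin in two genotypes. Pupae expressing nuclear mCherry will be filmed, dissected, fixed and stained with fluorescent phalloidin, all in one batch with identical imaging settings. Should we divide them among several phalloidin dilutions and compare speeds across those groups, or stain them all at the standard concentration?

Uneven staining between runs is the usual concern, but here there is only one batch.

More interesting is that every sample receives a compound that binds and stabilises the machinery of movement. Probes can shift the activity under study, as when bafilomycin, used to measure cellular recycling, raises a signal that initiates it. For that to happen, the probe must meet a system that is still working. Genetically encoded actin reporters do so. Under Lsp2-Gal4, Utrophin-GFP and the previously used GMA-GFP both change these cells' speed, the latter without telltale images, which makes LifeAct-GFP, with no significant effect, the choice for live work.

Our phalloidin arrives after filming and fixation. It cannot change movements already recorded, so a dilution series would only fragment the sample. Stain everything at the standard concentration, calculate speeds from the nuclear tracks, and compare genotypes with pupae as replicates.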